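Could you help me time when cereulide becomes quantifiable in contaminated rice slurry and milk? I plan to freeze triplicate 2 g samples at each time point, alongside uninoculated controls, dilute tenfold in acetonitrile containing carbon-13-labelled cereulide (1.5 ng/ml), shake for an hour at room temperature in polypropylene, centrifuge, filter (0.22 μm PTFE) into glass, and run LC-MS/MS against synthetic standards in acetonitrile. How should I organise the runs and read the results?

The samples contain fat, protein and starch and pass through a filter, whereas the standards are clean solutions. Adsorption or ion suppression could therefore lower the sample signal. However, labelled cereulide enters before shaking and behaves like the native compound, so even a 50% loss cancels in their ratio, costing only sensitivity.

Cereulide trapped in food that the label never reaches would not cancel. Substantial trapping is unlikely, though, because cereulide is stable and lipophilic, both foods are dispersed, and an hour in roughly 90% acetonitrile precipitates protein and strongly favours extraction.

The plan should work as written. Prepare calibrants with matching internal standard, run each food's time points in mixed order, and intersperse uninoculated controls, low-level matrix spikes and solvent blanks. Quantify from native-to-labelled peak area ratios. With 18 ml of solvent per 2 g, the label corresponds to 13.5 ng/g, and 1 ng/ml of extract represents approximately 10 ng/g of food. Set each food's quantification limit from the lowest spike with acceptable accuracy, precision and qualifier-ion ratio. Report onset as the interval between the last time point below that limit and the first consistently above it, describing weaker confirmed peaks as detected but not quantifiable.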